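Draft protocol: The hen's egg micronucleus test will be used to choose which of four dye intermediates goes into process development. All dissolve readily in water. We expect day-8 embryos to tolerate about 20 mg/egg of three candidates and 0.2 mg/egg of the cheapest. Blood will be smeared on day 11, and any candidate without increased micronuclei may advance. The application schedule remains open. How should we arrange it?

Comments: The candidates face very unequal challenges. When survival determines how hard each substance can be tested, the most poisonous may look cleanest, simply because too little is given to produce the measured damage. Your cheapest intermediate will receive a hundredth of the others' dose, and could win on a false negative.

Day-8 dosing misses benzo[a]pyrene in this way. For reasons not established, day-9 embryos can tolerate two to ten times more of some compounds, enough to expose missed genotoxins. The evidence is too slender to change the default, so work in stages.

1. Apply each candidate once to the inner shell membrane on day 8. Accept clear positives.
2. Hold back any negative that is strongly toxic below 1 mg/egg.
3. Find its limit again with one day-9 application, going above 2 mg/egg for the cheapest. Dosing on days 8, 9 and 10 is not known to improve detection.
4. Run at least three doses up to that limit, with solvent and positive controls.
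5. Sample on day 11, and score 1,000 erythrocytes in six viable eggs per group before choosing.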